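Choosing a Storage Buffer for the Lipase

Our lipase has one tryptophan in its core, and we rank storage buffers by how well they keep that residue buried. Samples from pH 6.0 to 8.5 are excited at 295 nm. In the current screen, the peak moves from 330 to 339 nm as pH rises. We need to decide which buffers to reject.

1. Scan a tryptophan-free variant in each buffer at matched concentration and settings before rejecting any. Some tyrosines ionize near pH 8, absorb at 295 nm and emit at 340-345 nm, which can imitate an opening core.
2. If its emission is negligible, rank the buffers normally, because the shift belongs to tryptophan.
3. If it emits, rescreen with 7-azatryptophan at the site, exciting at 310 nm and detecting near 380 nm to avoid the background.
4. Validate that screen by confirming that labelled lipase stays active and unlabelled lipase gives no band.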